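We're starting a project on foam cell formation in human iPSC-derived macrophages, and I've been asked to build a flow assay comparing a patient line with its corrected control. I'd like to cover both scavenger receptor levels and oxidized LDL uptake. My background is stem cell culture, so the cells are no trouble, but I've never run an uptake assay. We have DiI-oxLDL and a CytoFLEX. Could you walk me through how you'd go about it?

I'd measure uptake and receptors in parallel wells, because oxLDL drives receptor internalisation and antibodies can block uptake. Plate about 200,000 macrophages per well in 24-well plates, in triplicate, with both lines at the same maturation stage.

For uptake, give them two hours in serum-free medium with 0.2% BSA and their usual M-CSF, then add 10 µg/ml DiI-oxLDL for three hours at 37 °C. Pilot 2.5 to 40 µg/ml and one to four hours first, since saturation can hide a difference. Include no-probe wells for each line, a 4 °C binding control, and a 20-fold excess of unlabelled oxLDL to show specificity. Wash three times, detach with Accutase, add DAPI and read DiI in the PE channel (585/42).

For receptors, lift with cold PBS containing 5 mM EDTA, Fc block, and stain for 30 minutes on ice for CD36 and SR-A1 (CD204), plus CD14 to check differentiation. Add LOX-1 if there's room, and use FMOs, as macrophages are autofluorescent.

Collect 10,000 live singlets at fixed gains and compare background-subtracted medians, since nearly every cell will be positive. Use at least three independent differentiations as your replicates.

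Keep to one oxLDL lot, refrigerated, dark and never frozen. To confirm foam cell formation itself, give 50 µg/ml unlabelled oxLDL for 24 to 48 hours and stain with BODIPY 493/503 or Oil Red O.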